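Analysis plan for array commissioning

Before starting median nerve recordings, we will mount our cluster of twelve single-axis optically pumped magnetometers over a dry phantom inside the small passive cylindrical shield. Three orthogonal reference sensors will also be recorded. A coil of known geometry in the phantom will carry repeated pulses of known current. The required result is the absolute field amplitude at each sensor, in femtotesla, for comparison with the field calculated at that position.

The essential step is to measure each channel's amplitude with the phantom's field intact, so we will use ordinary filtering and averaging without homogeneous field correction (HFC).

HFC is useful when an array and shield like ours are used to distinguish the N20m from noise. In that setting, first-order correction roughly halves the sensor response but generally raises signal-to-noise ratio, and rejecting it because of the shrinkage would be an error. Here, however, absolute amplitude is the result itself. HFC subtracts whatever looks uniform across the array, including part of the phantom's field, so an accurate sensor could appear miscalibrated. No improvement in signal-to-noise ratio would make up for that.

The analysis will proceed as follows.

1. We will record each sensor's position and sensing direction relative to the coil, and calculate the field expected along that direction from the drive current.
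2. We will notch out mains frequencies and apply a band-pass that covers the drive waveform. The predicted waveforms will pass through the same filters, so that filtering is not mistaken for a gain error.
3. We will remove bad channels and list them in the report.
4. We will check whether the references pick up the phantom's pulses. We will regress them out only if they do not, since regression could otherwise subtract some of the calibration field.
5. We will epoch around the pulses, subtract each epoch's baseline mean and average the repetitions.
6. We will measure the peak in each channel, using the same window for measured and predicted waveforms.
7. We will report both amplitudes, their ratio and the baseline standard deviation for every sensor.

The later human recordings will get their own comparison with and without HFC, because they ask a different question. For this calibration, HFC stays off.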